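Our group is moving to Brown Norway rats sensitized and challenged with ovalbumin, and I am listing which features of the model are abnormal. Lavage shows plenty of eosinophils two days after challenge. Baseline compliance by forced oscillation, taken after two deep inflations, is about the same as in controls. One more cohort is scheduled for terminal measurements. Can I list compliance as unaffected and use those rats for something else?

Leave that entry open for now. In mice exposed to dust mite, forced oscillation shows only a few percent less compliance, although a full-range curve from gas-free lungs shows about 35% less. The preceding deep inflations may hide abnormalities, and ordinary partial loops do little better. That evidence comes from one mouse strain in one laboratory, so use your remaining cohort as a pilot to see whether it holds in ovalbumin rats.

Take the oscillation readings first. Then, under deep terminal anesthesia, degas the lungs by ventilating with pure oxygen and sealing the airway. The mouse convention is about five minutes for each stage, followed by slow inflation to 40 cmH₂O and deflation to −10 cmH₂O. Confirm suitable times, pressures and piston capacity for rats. Fit ΔV/ΔP to the linear part of the deflation curve, about 3–7 cmH₂O in mice, and use the same window in every animal.

Compare the percentage deficits from the two maneuvers. Meanwhile, write that forced oscillation detected no difference and that a sizable full-range deficit remains possible.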